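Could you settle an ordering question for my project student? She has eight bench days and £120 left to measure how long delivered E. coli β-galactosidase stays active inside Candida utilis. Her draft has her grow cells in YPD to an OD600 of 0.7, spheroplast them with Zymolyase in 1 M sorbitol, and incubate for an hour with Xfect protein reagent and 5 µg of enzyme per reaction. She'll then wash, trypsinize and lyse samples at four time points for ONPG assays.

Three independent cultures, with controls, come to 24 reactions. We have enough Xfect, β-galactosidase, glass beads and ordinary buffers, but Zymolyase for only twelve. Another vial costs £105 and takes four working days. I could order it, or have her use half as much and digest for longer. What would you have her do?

Halving the Zymolyase and digesting longer risks uneven wall removal and extra stress, either of which could alter the protein turnover being measured. Ordering avoids that, but takes nearly all the money and up to half the bench time. Both options assume that the wall has to come off.

Spheroplasting is a standard preparation for getting DNA into yeast, whereas Xfect is a cell-penetrating peptide reagent designed for mammalian cells. Neither use establishes what Candida utilis needs. The enzyme tetramer, at roughly 465 kDa, is far above the usual limit for passive movement through a yeast wall, which favours digestion. However, wall porosity varies with species and is greater during active growth, and cationic peptides can enter intact Candida cells. Delivery of such a large cargo is uncertain but worth a day to test. Intact cells would also give a more meaningful lifetime, since they would not be rebuilding their walls, and the glass beads can lyse them.

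The main danger in that test is enzyme stuck in the wall, where it might survive trypsin and pass for delivered protein. Failure of uptake, by contrast, would be affordable. Zymolyase demand follows cell number and volume, so 24 reactions at 40% scale would use 9.6 of the twelve portions at the normal concentration and digestion time. Longer ONPG incubations should offset the smaller samples, and the remainder would cover a pilot.

She should therefore skip the order and first compare intact cells with normally digested spheroplasts at that reduced scale, each with and without Xfect. Assaying the trypsinized cells before and after lysis will show whether the activity is both Xfect-dependent and enclosed. If intact cells give a clear signal, she can drop Zymolyase altogether, and otherwise use the scaled-down spheroplasts. Confidence is fairly high that another vial is unnecessary.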